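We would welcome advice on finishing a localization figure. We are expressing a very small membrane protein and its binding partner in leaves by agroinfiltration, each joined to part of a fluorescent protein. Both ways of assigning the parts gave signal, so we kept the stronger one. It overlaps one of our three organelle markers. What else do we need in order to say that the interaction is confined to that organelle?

Your other pairing also fluoresced, but you have not established where. On a protein this small, either fragment can conceal a sorting signal, leaving strong fluorescence at only some of the true destinations.

First, retrieve that pairing and run the two side by side against all three markers, with negative and single-color controls. Mix strains equally to a combined OD600 of about 0.3 and examine living cells three days later. Quantify overlap in roughly ten regions, over three experiments, without pooling the pairings.

Next, move the tag to the small protein's opposite end, since that alone may redirect the complex. Then vary the inoculum, treating sites that appear only at high density with caution.

Where the results differ, show them all. You can test a suspected hidden signal by deleting it from a construct tagged at the far end and asking whether the same compartment vanishes.

Evidence on how common this problem is remains thin. Even so, one configuration cannot support the word "confined", and you should seek antibody localization of the untagged protein too.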